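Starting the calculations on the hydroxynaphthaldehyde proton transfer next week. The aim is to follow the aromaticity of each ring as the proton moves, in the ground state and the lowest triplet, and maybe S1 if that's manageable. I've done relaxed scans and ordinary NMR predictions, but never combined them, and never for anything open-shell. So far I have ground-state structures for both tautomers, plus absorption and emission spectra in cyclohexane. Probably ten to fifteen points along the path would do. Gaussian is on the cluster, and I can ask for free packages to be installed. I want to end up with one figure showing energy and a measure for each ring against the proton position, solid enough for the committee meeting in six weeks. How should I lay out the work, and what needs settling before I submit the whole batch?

Run a relaxed scan for each state, then a separate NMR job on every geometry. Pilot both ends and the midpoint first, to settle these:

- Choose one method. I'd use CAM-B3LYP/def2-TZVP with PCM cyclohexane, checking that it matches your spectra within about 0.3 eV.
- Confirm the triplet's identity. Use unrestricted DFT with Stable=Opt, check S² is near 2, and inspect spin densities, since nπ* and ππ* states may swap.
- Fix the coordinate. Constrain O–H from about 0.95 to 1.80 Å in twelve points, and plot against the difference between the two O–H distances.
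- Use NICS(1)zz, with the molecule in the xy plane, Bq atoms 1 Å above each ring centre, and NoSymm. Reverse the sign of the ZZ shielding. Add HOMA as a cross-check, especially for the chelate ring, where NICS is unreliable.
- Repeat the pilot's triplet NICS with UHF. B3LYP overstates naphthalene's triplet antiaromaticity even with good S², and CAM-B3LYP may too, while UHF usually errs the other way. Treat modest values straddling zero as probably nonaromatic, or check with full π-space CASSCF in the free Dalton program.

Allow week one for the pilot and weeks two and three for the batch, with probe placement scripted. Scan both ways to expose state switches, and don't worry if a state has only one minimum.

Try S1 in week four with TD-DFT geometries and HOMA, since Gaussian can't give TD-DFT NICS and triplet labels needn't carry over. Drop it if state crossings become troublesome. That leaves two weeks for reruns and the figure, with energy above and ring values below on a shared axis.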